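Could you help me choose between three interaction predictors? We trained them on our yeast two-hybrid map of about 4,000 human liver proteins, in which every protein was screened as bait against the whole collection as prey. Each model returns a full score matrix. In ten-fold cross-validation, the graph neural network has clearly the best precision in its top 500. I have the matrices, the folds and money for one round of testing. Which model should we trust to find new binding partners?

First count how many of each model's top 500, and of its held-out hits, pair a protein with itself. Self-pairs can be positive tens of times more often than other pairs, so a model that favors the matrix diagonal can win while finding almost no partners. Retesting its list would not expose this, because real homodimers confirm.

Measure the gap in your map. With N proteins, S self-interactions and E interactions between different proteins, compare S/N with E/[N(N−1)/2].

Next, remove the diagonal and training pairs from all three candidate sets, and remove self-interactions from the held-out positives. Take a fresh top 500 and recompute precision and the area under the precision-recall curve. Include a baseline that scores each pair by the product of its proteins' training degrees, meaning their numbers of known interactions, to check for reliance on hubs.

Score self-pairs separately, against random and degree-ranked self-pairs. If the network's lead vanishes off the diagonal, it came from predicting homodimers. Spend your budget on the best masked list, alongside positive and random reference pairs.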